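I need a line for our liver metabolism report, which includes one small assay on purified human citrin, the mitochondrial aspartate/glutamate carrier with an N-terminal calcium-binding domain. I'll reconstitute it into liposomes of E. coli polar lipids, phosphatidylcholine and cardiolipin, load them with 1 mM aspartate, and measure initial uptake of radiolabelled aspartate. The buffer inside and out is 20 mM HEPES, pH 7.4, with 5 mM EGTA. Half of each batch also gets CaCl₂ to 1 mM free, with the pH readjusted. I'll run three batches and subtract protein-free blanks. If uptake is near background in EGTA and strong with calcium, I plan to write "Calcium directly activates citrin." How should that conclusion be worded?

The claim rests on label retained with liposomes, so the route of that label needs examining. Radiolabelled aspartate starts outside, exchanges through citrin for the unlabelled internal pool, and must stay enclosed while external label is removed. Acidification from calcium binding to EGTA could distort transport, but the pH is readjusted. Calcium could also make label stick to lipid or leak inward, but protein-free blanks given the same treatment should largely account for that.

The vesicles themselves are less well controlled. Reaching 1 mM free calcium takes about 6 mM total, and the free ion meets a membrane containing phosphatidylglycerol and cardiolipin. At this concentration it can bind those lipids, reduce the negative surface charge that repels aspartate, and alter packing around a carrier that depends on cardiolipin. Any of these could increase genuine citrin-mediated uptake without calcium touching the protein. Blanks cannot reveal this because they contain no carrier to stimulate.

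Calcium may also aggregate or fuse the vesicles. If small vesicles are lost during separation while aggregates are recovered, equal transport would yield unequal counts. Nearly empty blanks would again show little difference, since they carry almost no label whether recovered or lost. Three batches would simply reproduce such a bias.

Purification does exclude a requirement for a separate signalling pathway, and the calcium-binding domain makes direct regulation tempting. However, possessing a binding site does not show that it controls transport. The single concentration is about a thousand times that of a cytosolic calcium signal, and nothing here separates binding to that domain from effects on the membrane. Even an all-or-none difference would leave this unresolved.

What if the EGTA sample is the abnormal one? It leaves a strongly anionic membrane with little salt and no free divalent cation, whereas mitochondria always have magnesium around them. If those vesicles cannot support transport or retain label, calcium would look like an activator simply by restoring them. Magnesium should serve the lipids similarly, so supplying it throughout would give a fairer baseline.

The severity cannot be calculated from the recipe. There is experimental evidence with such vesicles, though it is limited, that omitting divalent cations can abolish uptake, apparently by destabilising them, and that citrin tends to be fully active without calcium once magnesium is present. A sample containing EGTA and magnesium would reveal this.

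Write no conclusion about calcium regulation yet, because the difference risks being a liposome artefact. Reconstitute and assay again with about 1.5 mM free Mg²⁺ in both conditions, and report that comparison. If uptake is equal, write, "Calcium did not stimulate citrin in the presence of magnesium." If a difference survives, test the carrier domain alone, which would share any lipid or vesicle recovery effect, before crediting the calcium-binding domain.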